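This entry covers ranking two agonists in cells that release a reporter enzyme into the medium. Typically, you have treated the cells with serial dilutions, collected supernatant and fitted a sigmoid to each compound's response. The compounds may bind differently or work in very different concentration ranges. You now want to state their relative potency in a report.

Establish how the comparison depends on incubation time before interpreting it. With an accumulating reporter, a slow compound's EC50 may still be falling when a fast compound's has almost stopped. Their ratio can change well over tenfold, even with matching maxima and excellent replicates.

1. Collect complete curves at two or more times under identical conditions. Start with 8 and 24 hours for interferon reporters. This step matters most, because one endpoint contains no information about drift.

2. Make the dilution range wide enough for a 100-fold shift, and verify upper and lower plateaus at the early reading. A poorly bounded curve gives an unreliable EC50.

3. Calculate R(t) = EC50_B(t)/EC50_A(t) at every time and S = EC50(early)/EC50(late) for every compound. The quotient S_A/S_B tells you how much the ratio changed.

4. Test log(S_A/S_B) against zero across independent experiments, since fold changes are multiplicative. If it differs, sample additional times to learn whether the ratio stabilizes.

5. Follow an upstream event, such as STING phosphorylation relative to a loading control, through the first several hours. This shows onset without waiting for reporter to collect. Use each agonist's EC80 and note when it was determined, because equal concentrations may give very unequal stimulation.

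6. Give a single ratio for the tested window when the shifts agree. When they disagree, label each ratio with its time and call none definitive. With only one endpoint, state that the gap could be very different at other times.

7. Avoid assigning a mechanism from a delay alone. A compound used at very low concentration may simply bind or accumulate slowly.

Evidence on the size of this effect is limited, so measure it for each pair and cell line instead of applying a correction. Measurements demonstrated to be at equilibrium are exempt.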